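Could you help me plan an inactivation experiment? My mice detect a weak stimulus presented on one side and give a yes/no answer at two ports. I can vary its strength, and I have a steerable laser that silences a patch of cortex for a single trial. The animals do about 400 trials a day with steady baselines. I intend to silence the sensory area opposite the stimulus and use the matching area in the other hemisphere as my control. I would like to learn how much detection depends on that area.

The most important change is to add trials that silence both areas at once. Your intended control can make mice say "yes" more often, even with no stimulus, while contralateral silencing can make them say "no". The difference can look like a large sensory deficit when little sensitivity has been lost. Curve fitting on one-sided data is no substitute for the bilateral trials.

1. Start by mapping the responsive patch and its partner across the midline.

2. Interleave five conditions. Try 12% contralateral, 12% ipsilateral, 12% bilateral, 10% off-brain light and 54% without laser, though that split has not been tested. Present all strengths, zero included, in each, with plenty near threshold.

3. Give each site the same light whether it is silenced alone or with its partner. Hop the beam rapidly between two targets, blank it during travel, and aim one target off the brain on one-sided trials. Record to make sure suppression is comparable. Incomplete silencing can spare performance, particularly for strong stimuli.

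4. Fit each condition with P(yes) = 1/(1 + exp(−(b0 + b1 × strength))). Read b0 as bias and b1 as sensitivity, and remember that threshold, −b0/b1, blends the two. Calculate false alarms too, and d′ = z(hit rate) − z(false-alarm rate) at each strength. Use the spread among pilot animals to plan for a small bilateral effect.

5. Judge everything against no-laser trials. If you have removed evidence, ipsilateral silencing should do little and bilateral silencing should hurt at least as much as contralateral. If you have unbalanced the hemispheres, b0 and false alarms should move in opposite directions and recover bilaterally. You may see both. Once bias has cancelled, the remaining bilateral fall in b1 answers your question.

6. Swap the ports for some mice. Decision biases track the meaning of the response, whereas motor biases track its direction.

Do test the cancellation yourself. It rests on limited work in passive whisker detection, other labs' findings vary, and it may fail in active sensing or fine discrimination.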